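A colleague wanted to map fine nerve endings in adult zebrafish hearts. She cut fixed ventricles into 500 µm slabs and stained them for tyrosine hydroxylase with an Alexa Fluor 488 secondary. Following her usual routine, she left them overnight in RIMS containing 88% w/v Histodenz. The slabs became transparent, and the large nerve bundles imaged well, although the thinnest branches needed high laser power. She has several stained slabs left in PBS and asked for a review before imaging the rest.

The detail that matters is the pairing of faint Alexa Fluor 488 staining with 88% Histodenz. Histodenz is iohexol, an iodinated contrast agent that dims xanthene dyes, including this one. Higher concentrations cost more signal. Large bundles can afford that loss, but thin branches may sink into the background. Antifade is unlikely to help because the effect does not appear to be faster bleaching, and related contrast agents also reduce brightness.

The most useful change is to cut the iohexol and recover the refractive index with other solutes. OPTIClear reaches 1.47-1.48 with only 32% iohexol. She should proceed as follows.

1. Dissolve 2.0 g N-methylglucamine, 2.05 mL 2,2'-thiodiethanol and 3.2 g iohexol in a little water. Adjust to pH 7-8 with hydrochloric acid and make up to 10 mL.
2. Image shallow nerves in two spare slabs in PBS.
3. Put one slab in RIMS and the other in OPTIClear, using at least three tissue volumes. Agitate gently at 37 °C until equilibrated, which usually takes no more than six hours in OPTIClear.
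4. Mount each in its incubation liquid and promptly reimage the same nerves with unchanged settings.
5. Divide the background-subtracted intensity in medium by that in PBS. Using shallow nerves makes it less likely that better transparency will conceal a loss.
6. Compare branches against background at the greatest depth required, and repeat after the normal wait for the microscope.
7. Adopt the brightest medium that reaches that depth, with one immersion time for all hearts. Store the slabs in PBS afterward, since signal falls during prolonged immersion.

Some dimming will remain in OPTIClear, so Alexa Fluor 647 is worth considering for future staining. The supporting evidence comes mostly from dye tests and human brain, which makes her own check on fish heart necessary.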